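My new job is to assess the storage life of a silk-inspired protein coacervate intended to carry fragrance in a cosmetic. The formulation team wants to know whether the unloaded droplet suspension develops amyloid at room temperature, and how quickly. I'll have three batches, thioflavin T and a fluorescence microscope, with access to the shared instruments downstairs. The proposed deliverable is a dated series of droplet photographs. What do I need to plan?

What would I conclude if every photograph looked alike? I couldn't certify the suspension as free of amyloid. Purified TIA-1 with single-stranded DNA forms fibrils while its droplets keep their shape and look equally bright. That isn't established for a silk-like material, so I have to check whether my pictures track fibrils at all. A glow on the first day wouldn't settle anything either, since droplets can stain without detectable fibrils.

I need fluorescence from the whole suspension, starting at mixing, with dye in protein-free formulation as the blank. For each batch that rises clearly and plateaus, I'll take the time at which it is halfway between its starting and final levels.

I also need negative-stain electron micrographs of fresh and stored material. A rise plus new fibrils means amyloid. If I get only one of those, I'll run another assay before answering.

I'll still take the photographs, with fixed settings and no saturation. But the team's answer will come from the bulk half-time and the electron micrographs, so I'm booking both instruments.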